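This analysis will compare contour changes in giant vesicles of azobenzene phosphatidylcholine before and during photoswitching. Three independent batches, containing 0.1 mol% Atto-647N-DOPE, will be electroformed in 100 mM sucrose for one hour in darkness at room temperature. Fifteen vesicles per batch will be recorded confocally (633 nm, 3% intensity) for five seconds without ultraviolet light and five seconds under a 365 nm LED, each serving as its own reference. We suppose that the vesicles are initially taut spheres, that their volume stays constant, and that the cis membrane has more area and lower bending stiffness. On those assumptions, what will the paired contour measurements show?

The expected result is that each vesicle will look circular and nearly still before ultraviolet exposure, then become floppy and noncircular during it. A sphere has the least area possible for its volume, so added cis area must go into departures from that shape. Tension will fall, and the lower bending stiffness will favour larger undulations. Some vesicles may elongate or bud.

This reading would fail if the imaging itself switched or damaged the membrane. Azobenzene absorbs negligibly at 633 nm, however, so direct switching by the laser is unimportant. The dye could sensitise oxidation, which can also add area, but 0.1 mol% label under weak excitation for ten seconds gives little scope for that. The laser is also on during both halves of the recording, so it would not explain an abrupt change when the LED comes on. Slight warming by the LED would add only a few tenths of a percent of area per degree, well below the expansion expected from switching this lipid.

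We will therefore calculate each vesicle's root-mean-square radial deviation from a fitted circle, normalised to its radius, in both periods. Paired differences will be averaged within each batch, giving three independent replicates, and buds will be scored separately. The measurements should show greater deformation and fluctuation under ultraviolet light, which we will attribute to photoswitching, with added area and softening acting in the same direction.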